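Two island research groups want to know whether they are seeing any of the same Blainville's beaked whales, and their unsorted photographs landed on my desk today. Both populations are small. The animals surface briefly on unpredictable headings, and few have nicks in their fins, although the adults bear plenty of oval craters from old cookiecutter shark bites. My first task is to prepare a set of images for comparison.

The standard screen accepts only close, side-on shots of a complete fin, which could cost me my best pictures of those craters. A recessed scar may stand out more as the animal angles away, probably because its wall is shaded.

So anything with a legible mark stays, including far-off and partial views. I will rate scar images by sharpness and contrast alone, and log angle and fin visibility separately for fin comparisons. Support for this is only observational, so I will trace a few known craters through whole surfacings to see which views work in this species.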